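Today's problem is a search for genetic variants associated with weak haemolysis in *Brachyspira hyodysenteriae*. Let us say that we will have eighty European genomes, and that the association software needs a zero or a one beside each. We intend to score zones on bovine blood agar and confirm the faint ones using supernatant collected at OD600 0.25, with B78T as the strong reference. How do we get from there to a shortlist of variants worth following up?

Start with the zeros and ones, because every association depends on them. An isolate can have a faint zone, fall significantly short of B78T at OD600 0.25, and then equal it at 0.55. Our plan would group that isolate with those that remain weak. A variant shared by all the persistently weak isolates could then seem to have an exception, and we might discard a good candidate.

So the step that matters most comes before any computing. Harvest each plate-weak isolate at both 0.25 ± 0.05 and 0.55 ± 0.05, and do the same for B78T and a strain known to be weak. Incubate the supernatants with sheep erythrocytes, using fresh broth as the negative control and 2% Triton-X as the positive. Measure absorbance at 450 nm, and make one comparison with B78T for each density.

What if cabinet space is tight? You can begin with the weak isolates outside the main core-genome subclade of European weak isolates, and run a subclade member beside them. Use the tree only to order the work, since its ability to predict the outcome is unproven.

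Next, take any isolate that reaches the reference and dilute its supernatant in twofold steps, in parallel with that of B78T. Why it draws level is unsettled. Strains might differ in how their output follows growth, or the assay might simply be saturated. Look at the dilutions that lyse only some of the cells. If the gap reopens there, you have not shown equal activity.

Now fill in the column. Isolates below B78T at both densities are weak. For those that match at 0.55, a serviceable rule is to code them as strong and mark them weak/strong, unless the match fails on dilution. Preserve both measurements, since each is valid for its own density. Then run the association on that column.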